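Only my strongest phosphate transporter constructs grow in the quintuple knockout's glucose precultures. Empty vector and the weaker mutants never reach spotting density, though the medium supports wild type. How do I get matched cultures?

Grow all the precultures on galactose, and switch to glucose only for the assay. The usual quintuple knockout (such as EY917) is kept alive by a galactose-driven copy of PHO84, so check that yours carries it. Glucose shuts that copy off, which means your precultures are already doing the complementation test. Alternatively, stay on glucose and add 1 mM filter-sterilised glycerol-3-phosphate (G3P) to every preculture, as this organic phosphorus source sustains even empty vector.

Start from fresh colonies on galactose plates, and grow them at 30°C in selective medium with normal phosphate and 2% galactose (or glucose plus G3P). Dilute and harvest in log phase, at an OD600 of about 0.5 to 1. Wash twice in sterile water, adjust to OD600 0.5, and spot 5 µl of tenfold dilutions on your glucose test plates. Spot a galactose plate too, where equal growth confirms matched loading.

Leftover Pho84 and stored polyphosphate can support a few divisions, so score against empty vector after three to five days. If that background hides the weak mutants, or you used G3P, give every culture four to six hours in phosphorus-free glucose medium before adjusting the density. Pour test plates with and without 1 mM G3P too, since basal growth may reveal mutants too weak to grow on phosphate alone. Count an advantage over empty vector only if it depends on added phosphate.

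If growth on galactose is sluggish, add 1 to 2% raffinose, and check that the galactose is filter-sterilised and low in contaminating glucose. If empty vector still won't grow, retransform from a galactose-maintained parent stock. Avoid reusing cells from your earlier glucose cultures, since those conditions select for suppressors.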